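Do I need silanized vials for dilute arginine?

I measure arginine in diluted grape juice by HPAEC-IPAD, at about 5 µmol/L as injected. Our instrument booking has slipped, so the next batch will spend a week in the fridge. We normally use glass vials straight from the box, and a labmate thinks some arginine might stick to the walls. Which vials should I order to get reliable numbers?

Order polypropylene for samples, standards and blanks, and test your containers with stored water before assuming any loss. Unwashed glass can add a peak that overlaps barely retained arginine and grows during storage, which fresh standards cannot cancel. Inject water from each vial type, fresh and after a refrigerated week, and express the peak as apparent arginine, b. The percentage bias is about 100 × b/C, where C is the true concentration in the vial. Your readings could be roughly half again too high, although the evidence is thin and your vials may differ.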